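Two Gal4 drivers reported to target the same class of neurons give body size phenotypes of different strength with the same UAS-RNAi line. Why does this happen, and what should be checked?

Usually the drivers differ in strength, onset or the cells they actually cover. Promoter fragments and insertion sites can omit some intended neurons and add others, so the stronger phenotype may reflect either better knockdown or ectopic expression. Genetic background also shifts body size.

First, compare each knockdown with its own driver-only and RNAi-only controls, matching sex, food, temperature and density (30 to 50 larvae per vial). Then cross both drivers to nuclear GFP and co-stain for the cell class in early and late larvae. Look especially at the insulin-producing cells (IPCs, marked by Ilp2 staining), ring gland, gut and fat body. For example, common VGAT-Gal4 and Gad1-Gal4 lines only partly match larval GABA staining, and VGAT-Gal4 alone includes the growth-regulating IPCs.

If the patterns match, boost the weaker driver with Dicer-2 or 29°C. If they differ, block the extra expression with Gal80 (Ilp2-LexA with LexAop-Gal80 for IPCs) and see whether the phenotype survives. A T2A knock-in driver makes a good tiebreaker.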